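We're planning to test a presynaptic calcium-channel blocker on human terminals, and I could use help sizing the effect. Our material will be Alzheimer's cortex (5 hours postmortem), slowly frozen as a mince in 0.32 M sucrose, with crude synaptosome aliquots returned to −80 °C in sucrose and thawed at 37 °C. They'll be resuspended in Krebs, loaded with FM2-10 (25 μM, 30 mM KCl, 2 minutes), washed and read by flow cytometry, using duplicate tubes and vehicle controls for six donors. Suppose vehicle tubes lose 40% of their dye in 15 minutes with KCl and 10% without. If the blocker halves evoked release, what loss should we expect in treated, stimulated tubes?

The vehicle loss has two components. Unstimulated tubes lose 10% through dye washout, leakage and spontaneous release, so the KCl-evoked component is 40 minus 10, or 30 percentage points. A calcium-channel blocker should act mainly on that component.

One concern is that postmortem delay and freezing could weaken membrane potential or exocytosis. Some terminals will certainly be damaged, but slow freezing in sucrose with rapid thawing preserves a functional fraction. More importantly, the assumed 40% and 10% already describe this thawed material, and treated and vehicle tubes share the same history. Damage would have to make much of the KCl response independent of calcium channels to undermine the test, which is unlikely for activity-loaded dye released by ordinary depolarization. It limits extrapolation to fresh tissue without changing this calculation.

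A second concern is that destaining curves flatten over 15 minutes, so halving the release rate need not halve the cumulative loss. With simple exponential loss, retention would be 0.90 times the square root of 0.60/0.90, or about 0.73. That gives roughly 27% loss, a small adjustment. Much stronger compression would require the releasable pool to empty early, which an intermediate time point would reveal.

Treated, stimulated tubes should therefore lose about 25% of their dye, comprising 10 points of baseline plus 15 of evoked release. They will retain about 75%, against 60% with vehicle, giving a 15-point effect for planning. The blocker should be added after loading and washing so that all tubes start with comparable labelling.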